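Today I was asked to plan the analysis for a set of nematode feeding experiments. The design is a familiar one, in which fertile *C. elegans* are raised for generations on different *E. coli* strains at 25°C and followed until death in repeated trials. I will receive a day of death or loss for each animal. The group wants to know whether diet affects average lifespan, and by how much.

I need to consider when the foods will act. At this temperature they mostly change deaths among young adults, and the curves later meet or cross. Logrank could therefore miss a shift of roughly 15% in the mean. I will specify the early-weighted Wilcoxon test now, using R's `survdiff` with `rho = 1` and trial as a stratum, and report logrank as secondary. To answer "by how much," I will use the Kaplan-Meier mean difference and its confidence interval, since a nonsignificant logrank result puts no ceiling on the effect.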